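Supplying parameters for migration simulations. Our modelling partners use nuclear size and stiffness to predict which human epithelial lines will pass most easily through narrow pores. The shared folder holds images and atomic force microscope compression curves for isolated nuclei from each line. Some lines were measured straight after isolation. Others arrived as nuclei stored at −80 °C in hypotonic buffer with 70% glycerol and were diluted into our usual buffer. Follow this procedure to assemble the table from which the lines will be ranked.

1. Sort the records by storage history first, and rank only within matching groups. A shared measuring buffer does not make samples equivalent. Thawed nuclei can retain less than half their fresh volume, so a pooled ranking may reflect which lines were frozen.
2. Gauge the likely distortion. Expect thawed width near 0.74 times fresh and thawed height near 0.67 times fresh. These are tentative planning figures for adhered nuclei. They do not cover fixation, freezing inside cells or different media.
3. Check locally by dividing one isolation and freezing half. Size at least 20 nuclei from each half on the assay surface in the assay buffer. Look again after the normal bench delay, since nobody can assume either recovery or its absence.
4. Take two dimensions per nucleus, because attached nuclei are not spheres. Average the longest and shortest optical axes for width, and read height from a calibrated stack or from probe contact relative to the substrate.
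5. If repeat measurements need holding wells, size them from the thawed distribution and then add clearance. Provide several sizes if needed, so that the wells do not select part of the population.
6. Calculate each modulus with an adhesive two-plate model, using contact radius √(R(2R − h)), where R is that nucleus's half-width and h is its height. Borrowed dimensions would bias the fit.
7. Match indentation and frequency, then graph modulus against radius. Apparent modulus falls roughly with the square of radius across lines, which suggests, without proving, that storage could raise it twofold. Test this against fresh nuclei. Familiar curve shapes are no reassurance, as shrunken nuclei can still be softer and more viscous under shallow loading.
8. Label every table entry with its history. If the simulation needs absolute values for unfrozen nuclei, obtain the cells and isolate afresh, because the planning figures are too uncertain to convert stored values.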